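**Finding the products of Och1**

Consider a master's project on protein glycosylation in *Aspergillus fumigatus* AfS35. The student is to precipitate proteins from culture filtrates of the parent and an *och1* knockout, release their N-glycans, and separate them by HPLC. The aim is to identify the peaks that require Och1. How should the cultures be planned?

The customary choice is minimal medium, for its low background, but there the parent lacks the Och1-dependent glycans just as the knockout does. They appear in Sabouraud broth, probably because the gene is more strongly expressed.

The student should therefore use both media, growing the cultures for three days at 37 °C and analysing equal protein amounts. Uninoculated broth identifies background, while a knockout complemented from the constitutive *gpdA* promoter provides a positive control. Peaks shared by the parent and this control, but missing from knockout and broth, should be attributed to Och1.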